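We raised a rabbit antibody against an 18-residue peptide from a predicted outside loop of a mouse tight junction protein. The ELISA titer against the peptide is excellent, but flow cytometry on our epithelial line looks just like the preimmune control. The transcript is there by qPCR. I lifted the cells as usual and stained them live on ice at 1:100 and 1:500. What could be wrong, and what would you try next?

My best bet is that the antibody recognizes the peptide but not the folded loop, which is common with antipeptide sera. First, though, rule out your harvest if "as usual" means trypsin, which can cleave the loop.

1. Lift cells with EDTA alone and compare with your usual method, including a viability dye. Calcium removal can internalize junction proteins, so work quickly and chill promptly.
2. Stain an attached monolayer, both live and after fixation and permeabilization, alongside ZO-1. Junctional staining only after fixation suggests a buried or conformationally hidden epitope, or a loop that actually faces inward.
3. Blot a lysate with your serum and an established antibody, since transcript doesn't guarantee protein. If the line isn't mouse, check that the peptide sequence is conserved.
4. Transfect HEK293T cells with a fluorescently tagged version and stain live, using untransfected cells as controls. This is the most decisive test, because they lack mature tight junctions. Surface expression without staining means the serum misses the native protein.

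Check also that the ELISA used free peptide or a different carrier, since the titer could otherwise be against the carrier. Affinity purification may uncover a weak signal. If the serum only sees denatured protein, keep it for blots and immunize with DNA or expressing cells for a flow reagent.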